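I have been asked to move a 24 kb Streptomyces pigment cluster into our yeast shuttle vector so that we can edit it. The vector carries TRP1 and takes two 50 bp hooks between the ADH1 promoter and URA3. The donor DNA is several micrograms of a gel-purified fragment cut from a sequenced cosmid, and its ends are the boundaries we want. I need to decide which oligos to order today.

Match the two 50 bp hooks exactly to the ends of that fragment, oriented so that it closes the vector into a circle. That is all the design this job needs.

Short hooks become a worry when they must find a rare target in a whole genomic digest, where they can yield nothing, probably because they recombine poorly. There I would flank the entire promoter–URA3 cassette with 1 kb arms and cut between promoter and gene. But my fragment was purified from a cosmid. Nearly every donor molecule is the target, with homology right at its tips, and yeast routinely joins such pieces through 50 bp. Extra PCRs would gain me little.

I will order the ordinary hook insert with a unique PmeI site in the middle, staying under the roughly 130 bp that the position tolerates. Then I will linearize, co-transform with the fragment, and plate without tryptophan on 1 mg/ml 5-fluoroorotic acid to kill cells with reclosed vector. I will check both junctions and the middle by PCR, and digest the recovered plasmids.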